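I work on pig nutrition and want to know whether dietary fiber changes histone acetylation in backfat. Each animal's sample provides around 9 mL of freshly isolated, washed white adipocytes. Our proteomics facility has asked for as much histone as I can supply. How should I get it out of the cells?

Most people would purify nuclei first, but with fat-filled cells that can sacrifice half the histone or more, just to remove very little cytoplasm. Instead, Dounce the drained cells directly in 0.33 M sulfuric acid, trying an equal volume. Centrifuge for 10 minutes at 250 × g and skim off the oil. Rotate everything else, pellet included, for 2 hours at 4°C. Clarify cold for an hour at 100,000 × g and precipitate the supernatant with 25% trichloroacetic acid. This approach comes from human cells, so verify yours by immunoblotting H3 in matched cell equivalents of extract and starting material.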